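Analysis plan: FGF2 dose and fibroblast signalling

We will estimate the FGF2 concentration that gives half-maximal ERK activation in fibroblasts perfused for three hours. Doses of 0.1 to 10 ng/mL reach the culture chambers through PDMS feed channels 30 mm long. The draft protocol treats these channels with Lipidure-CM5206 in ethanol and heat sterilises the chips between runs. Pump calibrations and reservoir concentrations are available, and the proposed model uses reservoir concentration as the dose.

We will amend the coating before collecting data, because ethanol-coated PDMS can adsorb protein like bare PDMS, inflating the apparent half-maximal dose. Feed channels will receive 0.5 wt% polymer in 1:9 (v/v) ethanol/chloroform under a fume hood, followed by drying to constant mass. Swelling probably embeds the polymer, and the blocking tolerates ethanol washing and heat sterilisation.

Support for this treatment is limited to albumin. We will therefore calculate FGF2 recovery as feed-channel outlet concentration divided by reservoir concentration, repeat that measurement after sterilisation, and fit responses against delivered dose.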